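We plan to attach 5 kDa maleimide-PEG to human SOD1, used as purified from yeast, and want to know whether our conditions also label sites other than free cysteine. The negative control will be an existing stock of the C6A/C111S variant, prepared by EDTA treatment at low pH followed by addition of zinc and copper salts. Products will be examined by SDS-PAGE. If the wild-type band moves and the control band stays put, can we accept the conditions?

Yes, that pattern will be read as an ordinary successful negative control. A missing shift needs investigation when SOD1 that ought to have free cysteines has been stripped and reloaded, because that treatment removes most of their labeling. Our control has both free cysteines replaced, and its remaining pair forms the internal disulfide. It had no free thiols to lose. The wild-type protein, which must supply the positive signal, is never reloaded.

The analysis will proceed as follows.

1. Prepare each protein at a final concentration of 0.5 mg/ml in 50 mM MOPS, 0.1 M NaCl and 1% SDS at pH 7. Leave out reductant so that the disulfide stays closed.

2. Divide each sample in two. Give one tube freshly dissolved maleimide-PEG to 3 mM and the other an equal volume of buffer. Use the same reagent solution for both proteins.

3. Hold all tubes at 37 °C for 3 hours.

4. Run equal amounts of protein on one gel, stain it, and compare each treated lane with its untreated partner.

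5. Calculate the apparent shifted fraction as the intensity of the shifted bands divided by the total SOD1 intensity in that lane.

6. Require a clear shift in wild-type protein, which shows that the reagent is active. If neither protein shifts, repeat with new reagent.

7. Inspect the variant lane. If it shows shifted bands, check the buffer pH and look for stray reductant or wild-type contamination before repeating.

Removing the variant's metals again would add nothing, since its substitutions already account for the absence of labeling. When wild-type protein shifts and the variant does not, we will accept the conditions and proceed with the conjugation.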